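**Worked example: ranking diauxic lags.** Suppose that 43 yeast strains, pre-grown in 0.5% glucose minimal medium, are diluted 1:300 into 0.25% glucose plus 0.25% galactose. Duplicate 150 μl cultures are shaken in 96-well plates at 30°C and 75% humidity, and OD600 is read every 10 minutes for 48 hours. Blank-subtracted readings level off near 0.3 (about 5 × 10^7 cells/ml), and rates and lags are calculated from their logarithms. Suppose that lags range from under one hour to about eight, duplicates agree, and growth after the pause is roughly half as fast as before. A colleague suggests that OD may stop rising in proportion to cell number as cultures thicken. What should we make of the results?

The telling detail is the plateau at OD 0.3. A 150 μl well has a light path of roughly 0.4 cm, so even at this cell density the reader sees only modest turbidity. Multiple scattering does make OD fall behind cell number, but at these readings any shortfall should be small, and the pause occurs at a lower density still.

Could it create the pattern? To halve the apparent growth rate, a doubling of cells would have to raise OD only about 1.4-fold, which is far more compression than is plausible here. A smooth loss of sensitivity also cannot make a curve stall and then resume. Finally, all strains receive the same glucose and should exhaust it at broadly similar densities, so they share any slight distortion. It could not turn a one-hour lag into eight.

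The strains therefore differ in diauxic lag, and the slower second phase reflects slower growth on galactose. We can rank them as measured, treating strains that differ by no more than their duplicates do as ties.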